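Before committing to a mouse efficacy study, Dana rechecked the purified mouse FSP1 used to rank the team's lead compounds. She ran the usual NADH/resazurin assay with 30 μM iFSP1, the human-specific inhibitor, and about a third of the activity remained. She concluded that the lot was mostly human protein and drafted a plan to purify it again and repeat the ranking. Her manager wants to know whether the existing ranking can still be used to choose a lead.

Dana's result gives no reason to discard the ranking, because authentic mouse FSP1 can behave just this way. iFSP1 is human-specific in cells, yet in this purified assay its IC50 is roughly 13 μM for mouse and 0.33 μM for human. With a Hill slope of 1, the fraction remaining is 1/(1 + [I]/IC50), so 30 μM should leave about 30% of mouse activity and 1% of human activity.

That well is only weak evidence of species, however, and the choice of lead deserves a better test. Dana should titrate verified lots of both enzymes from about 0.01 to 100 μM, as solubility allows, with her usual substrate concentrations. The IC50 values above come from one laboratory, so her own curves take precedence. She should then test the questioned lot beside both references at the geometric mean of the fitted values. Near 2 μM, mouse should keep about 86% and human about 14%.

If the lot falls within the mouse range from independent runs, the ranking can stand. An intermediate result calls for full titration or intact mass.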